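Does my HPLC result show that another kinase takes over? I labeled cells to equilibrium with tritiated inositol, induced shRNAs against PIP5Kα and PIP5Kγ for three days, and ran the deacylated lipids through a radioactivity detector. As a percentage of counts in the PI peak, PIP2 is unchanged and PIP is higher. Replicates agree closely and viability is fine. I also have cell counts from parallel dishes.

Calling this compensation could turn a real PIP2 loss into "no change". Whatever the detector, the fold change in PIP2/PI equals the fold change in PIP2 per cell divided by that in PI per cell. Lose 15% of both and the ratio is flat, while constant PIP appears about 18% higher.

Combined PIP5K knockdown can lower PI in viable cells, although how commonly is unknown. Check your absolute PI counts, corrected for recovery and fraction injected, between identically seeded and labeled dishes within each experiment. Use the parallel dishes to put them on a per-cell basis. Trust your percentages only if the confidence interval excludes a PI shift big enough to matter.

Failing that, report each peak per cell and expect more scatter. You need roughly 16 × (CV/d)² replicates per group for 80% power, with CV the control coefficient of variation and d the fractional change sought. If you cannot resolve it, say it is undetermined. Then treat labeled cells with a range of pan-PIP5K inhibitor doses for about 30 minutes, and inspect PI there too.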